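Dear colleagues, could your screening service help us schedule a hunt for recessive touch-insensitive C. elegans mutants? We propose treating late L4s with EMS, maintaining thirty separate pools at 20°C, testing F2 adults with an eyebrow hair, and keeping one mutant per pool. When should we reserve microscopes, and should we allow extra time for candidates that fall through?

Repeatedly isolating siblings is the usual concern, but keeping one mutant per pool deals with that.

A subtler issue is exposure late in the parents' development. Damage that is slow to become mutation can leave their offspring mutant in only some cells. This probably explains why dominant mutants picked in the F1 can fail to transmit, and why those screens do better with L2 parents. It costs you candidates, though, only if you choose them by F1 phenotype. Any mutation visible in your F2 has already travelled through an F1 germline.

Stay with late L4s. Reserve microscopes for roughly days seven to nine after treatment, and allow the ordinary one generation for retesting, with no additional time.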